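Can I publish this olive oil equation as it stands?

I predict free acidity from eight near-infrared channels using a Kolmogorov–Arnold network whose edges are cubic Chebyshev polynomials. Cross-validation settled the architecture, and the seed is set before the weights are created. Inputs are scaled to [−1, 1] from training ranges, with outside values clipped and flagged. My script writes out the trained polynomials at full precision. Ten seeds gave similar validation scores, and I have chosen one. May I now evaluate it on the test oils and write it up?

A quick verdict that all such equations need repeated extraction would blame your model for a step it never takes. You can go ahead.

That worry belongs to B-spline networks put through pykan's symbolic conversion. There, each learned curve is replaced by a selected elementary function with newly fitted constants, and minute numerical differences can apparently change the outcome despite a fixed seed. Those users need to repeat conversion within seeds and measure how closely each equation follows its network.

Your edges are Chebyshev polynomials, so the trained network is already the equation. Writing it out involves no selection or refitting, and repeating the export would only print the same coefficients again.

Evaluate your chosen equation once on the test oils. Give that score, the seed and the full coefficients, along with the median and range across your ten seeds. Include the scaling ranges, the clipping rule and any transformations between layers, since readers need them to calculate acidity. As ordinary proofreading, run a few spectra through the typeset version to catch copying mistakes.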